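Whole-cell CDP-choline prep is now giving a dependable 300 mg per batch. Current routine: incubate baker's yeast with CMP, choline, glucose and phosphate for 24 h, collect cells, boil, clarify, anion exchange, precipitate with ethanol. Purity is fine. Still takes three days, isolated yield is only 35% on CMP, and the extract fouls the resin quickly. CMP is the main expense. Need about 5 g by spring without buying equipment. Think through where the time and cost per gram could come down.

The first thing to check is whether I'm throwing product away with the supernatant. I only work up the cells, yet yeast leaky enough to take in CMP may well release CDP-choline. On the next batch I'll assay supernatant, cell extract, column flow-through and ethanol mother liquor by HPLC at about 272 to 280 nm, tracking CMP and cytidine too. Sampling at 4, 8, 12 and 24 h will show whether the product peaks early.

If most is outside, I'll spin out the yeast, rinse once and purify from the liquid. That removes the boiling and much of the fouling, and I can test reusing the cells. If it's split, I'll heat the whole suspension briefly and recover both. If it really is inside, I'll try dried or freeze-thawed yeast to release it.

If conversion is the problem, 5 mL reactions will be the cheapest way to fix it. Leftover CMP would point to inadequate ATP regeneration or choline supply, so I'll try feeding glucose, adding 10 to 20 mM magnesium, doubling choline and holding the pH near 7. Cytidine or uridine compounds would point to degradation, calling for CMP in portions and an earlier stop. Unreacted CMP is also worth recovering from the column.

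The supernatant will carry phosphate that competes for the resin, so I'll dilute it and check breakthrough on a small column, since CDP-choline binds fairly weakly. For remaining fouling, I'll chill, acidify to about pH 3 to 4, spin, readjust the pH and load through a small sacrificial resin bed. Concentrating the eluate before adding ethanol should reduce precipitation losses.

At present, 5 g means 17 batches and about 50 working days. Reaching 60% yield would make that ten batches and cut CMP per gram by about 40%. Running three flasks together would then mean just four workups, resin capacity permitting. Even if yield won't move, I can freeze clarified batches and pool them for purification.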